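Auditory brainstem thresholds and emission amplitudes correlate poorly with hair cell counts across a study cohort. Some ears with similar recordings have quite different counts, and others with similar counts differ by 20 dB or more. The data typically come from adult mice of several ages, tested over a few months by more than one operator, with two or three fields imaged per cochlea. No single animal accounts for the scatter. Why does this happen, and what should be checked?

Most likely, the counts and recordings aren't describing the same piece of cochlea, and counts capture only part of what determines hearing. Two or three fields can easily miss patchy loss or a steep gradient toward either end. Trace each cochlea at low magnification, apply a mouse place-frequency map, and count inner and outer hair cells separately along its length. Compare each test frequency with its own region in the same ear, pairing emissions with outer hair cells at the f2 place.

Next, surviving cells may work poorly. Damaged stereocilia or a reduced endocochlear potential can cost 20 dB or more with no cell loss, particularly in older mice. Poor emissions and ABRs with normal counts call for a look at the middle ear, bundles and stria. Normal emissions with a small wave I point toward synapses or neurons, so count paired CtBP2 and GluA2 puncta.

Conversely, scattered outer hair cell loss, or even considerable inner hair cell loss, may barely shift thresholds. In well-hearing old mice, emissions can stay nearly normal even with extensive apical and middle outer hair cell loss. The reason is unsettled, but the survivors or more basal cells may sustain them. Check neighboring fields and try lower stimulus levels, and don't dismiss a low count because the emissions look good.

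Measurement variation adds to this. Probe fit, body temperature, electrode placement, calibration drift and threshold calling can all differ between operators and months. Retesting five or six mice with each operator shows how much. Repeat ABR thresholds should generally agree within 5 to 10 dB, and larger differences call for a shared protocol and regular calibration.

The quickest way to separate these is to use existing material first. Plot the residuals against age, operator, date and the interval between testing and fixation, and have one blinded person rescore the traces. Steps by date or operator suggest technique, whereas an age trend suggests pathology that counts miss or cell loss that recordings miss. Then fully map about six of the most discordant ears alongside a few concordant ones. If the mismatch disappears, sampling was responsible.

For the final analysis, include age and operator, treat mouse as a random effect, and handle absent responses as censored. If good measurements still correlate weakly, report survival and function as separate outcomes.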